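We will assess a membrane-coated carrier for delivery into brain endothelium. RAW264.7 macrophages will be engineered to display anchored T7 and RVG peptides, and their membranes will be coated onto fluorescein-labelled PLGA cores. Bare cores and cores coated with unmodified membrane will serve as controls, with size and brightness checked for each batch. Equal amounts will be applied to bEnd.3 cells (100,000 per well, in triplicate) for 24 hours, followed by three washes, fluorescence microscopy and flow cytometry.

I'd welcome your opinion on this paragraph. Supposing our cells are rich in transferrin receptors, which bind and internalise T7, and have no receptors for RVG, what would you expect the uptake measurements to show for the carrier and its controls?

Let's start at the outside of the particle and work inward. RVG has no receptor here, but it is positively charged and shares a surface with T7. To change our prediction, it would have to mask most of the T7 or drive nonspecific uptake rivalling the receptor route. With short, separately anchored peptides and abundant transferrin receptors, neither seems likely. Serum transferrin shouldn't block us either, since T7 binds at a different site.

Next we have the macrophage membrane, whose adhesion proteins can engage endothelium without any added peptide. That may raise uptake above bare PLGA, but our unmodified-membrane control carries the same proteins, so it gives us the right baseline.

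Then we reach the fluorescein, which dims in acidic endosomes. Matching brightness beforehand won't correct for that, and washing may leave some brighter particles on the surface. However, all three preparations should end up largely in acidic compartments over 24 hours. Reversing the order would require much stronger quenching of the targeted carrier, and we have little reason to expect that. We should simply treat fluorescence as a relative measure of cell-associated carrier.

So we expect the T7/RVG carrier to give the strongest punctate cellular signal and the highest median fluorescence by flow cytometry. Unmodified-membrane particles will probably come next and bare cores lowest, although those two could be close. The advantage would reflect T7 engaging transferrin receptors, with little contribution from RVG. The paragraph is sound for that comparison.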